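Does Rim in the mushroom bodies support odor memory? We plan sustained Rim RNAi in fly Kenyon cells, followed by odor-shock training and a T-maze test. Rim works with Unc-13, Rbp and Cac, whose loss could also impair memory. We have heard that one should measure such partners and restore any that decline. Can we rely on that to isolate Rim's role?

A memory deficit sums the effect of losing Rim, the effects of any partner losses, and their interactions. Measuring only Rim assigns that whole sum to one gene. In larval motor neurons, the hidden losses are substantial: Rbp RNAi costs about half the unc-13 mRNA and two-thirds of active-zone Unc-13A. A Rim hairpin in Kenyon cells might behave differently.

Measurement addresses whether the extra terms exist, and is dependable within its precision for the partners tested. Sort Kenyon cells from knockdown flies and controls matched for driver, transgenes and landing site. Quantify Rim, unc-13, Rbp, cac and an unrelated transcript, with replication adequate for a 30–50% fall. Require confidence intervals that exclude meaningful loss, and stain the lobes before declaring the proteins intact.

Restoration addresses how large a term is, and is less assured. Restored score minus knockdown score should approximate that partner's share, provided its protein returns to normal levels in the right place. Other depleted partners could still explain the remainder.

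Run the panel first. If it is steady, favor Rim. If anything falls, report a combined perturbation and attempt restoration.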